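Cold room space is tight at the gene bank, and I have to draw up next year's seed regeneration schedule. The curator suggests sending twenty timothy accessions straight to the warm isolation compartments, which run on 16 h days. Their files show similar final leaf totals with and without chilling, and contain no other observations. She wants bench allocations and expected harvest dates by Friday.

Leaf totals in timothy often stay level even when flowering depends on cold, so skipping it could cost us the harvest. I will keep chilling scheduled while I compare unchilled samples with ones given up to 15 weeks at 4–6 °C in short days. They will enter warmth together, and I will track heading for about 100 days, counting only tillers with reproductive apices as flowering. The test must use our 16 h days, because 20 h can substitute for cold. Only accessions heading equally fast and fully unchilled get exempted.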